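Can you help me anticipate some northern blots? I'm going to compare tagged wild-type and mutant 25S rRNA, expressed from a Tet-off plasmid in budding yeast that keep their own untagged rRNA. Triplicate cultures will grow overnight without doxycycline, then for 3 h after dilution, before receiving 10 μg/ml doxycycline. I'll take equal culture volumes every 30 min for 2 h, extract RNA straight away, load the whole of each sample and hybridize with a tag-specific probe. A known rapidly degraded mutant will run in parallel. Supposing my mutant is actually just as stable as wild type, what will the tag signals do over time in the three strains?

I'll start with what each lane represents. The cells keep dividing, so tagged RNA becomes a smaller share of total RNA. But loading everything from an equal culture volume measures tagged molecules per millilitre, which division doesn't change. Mature rRNA is stable for far longer than two hours in growing yeast.

Could continued synthesis hide decay? Repression would have to be substantially incomplete, and 10 μg/ml doxycycline is ample for Tet-off. The unstable mutant also checks this, since its signal would persist if transcription continued. A short shutoff lag and maturation of existing precursors could add a little signal early on.

I also wonder about doxycycline disturbing the cells' own ribosome production, but their rDNA has no tet operators, and this dose has little effect on yeast growth or cytoplasmic ribosomes over two hours.

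So I expect the wild-type and test-mutant signals to stay roughly level and parallel throughout, perhaps after a small rise in the first 30 minutes. The known unstable mutant will probably start fainter and fall steadily towards background. Endogenous rRNA will increase across the lanes as the cultures grow, so normalizing to it would make the stable tags appear to decay.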